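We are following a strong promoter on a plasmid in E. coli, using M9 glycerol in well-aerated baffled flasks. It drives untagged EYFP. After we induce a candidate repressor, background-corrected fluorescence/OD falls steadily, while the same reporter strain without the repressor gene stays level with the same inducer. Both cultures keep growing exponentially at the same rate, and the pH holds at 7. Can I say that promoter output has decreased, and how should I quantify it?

Yes, the ordinary reading is appropriate. A misleading decline in glycerol minimal medium is a concern when the strongly expressed reporter is EcFbFP or PpFbFP. Those flavin-binding proteins are subject to degradation and may also outrun their cofactor supply. Your reporter is EYFP, which is stable, needs no flavin, and has the oxygen it requires to form its own chromophore. You have no reason to rebuild the construct or run blots for that problem.

Take the interval where ln(OD) is linear and fit its slope, μ. Call your corrected fluorescence/OD c, and fit the slope s of ln(c) over that interval. Calculate net fluorescence production per biomass as c(μ + s), then divide by the control's value at the same time to obtain relative output. If s approaches −μ, production has essentially stopped and the existing signal per biomass is halving with each doubling.

Report the reduction with its spread across independent cultures. Remember that EYFP maturation makes the fluorescence response lag somewhat behind repression.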